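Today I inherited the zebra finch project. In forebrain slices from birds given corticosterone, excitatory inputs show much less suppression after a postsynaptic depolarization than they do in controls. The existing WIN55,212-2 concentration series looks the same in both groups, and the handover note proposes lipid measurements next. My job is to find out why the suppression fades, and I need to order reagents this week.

The lipid plan assumes that CB1 is healthy. Do I know that? I only know that a very efficacious agonist still works. WIN may have enough receptor reserve to hide a serious deficit, and even matching EC50s don't exclude one.

So I'll order 2-AG, which lets me skip synthesis, and THC, whose partial agonism makes it sensitive to lost function. I'll begin at 0.1–10 µM and 0.01–1 µM respectively, adjusting until I see plateaus. One stimulus every ten seconds should avoid weakening THC's effect. Then I'll fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude) and compare midpoints and ceilings.

Should both responses be normal, the lipid work makes sense. Should both shrink, I'll pursue impaired CB1 signaling, without claiming receptor loss. I'll also want JZL184, at 1 µM with submaximal 2-AG, to check degradation, plus partial and full A1 agonists to check specificity.

The evidence comes from cultures and is inconsistent across labs. I'll interleave fresh WIN recordings to see whether the agonists really diverge in finches.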